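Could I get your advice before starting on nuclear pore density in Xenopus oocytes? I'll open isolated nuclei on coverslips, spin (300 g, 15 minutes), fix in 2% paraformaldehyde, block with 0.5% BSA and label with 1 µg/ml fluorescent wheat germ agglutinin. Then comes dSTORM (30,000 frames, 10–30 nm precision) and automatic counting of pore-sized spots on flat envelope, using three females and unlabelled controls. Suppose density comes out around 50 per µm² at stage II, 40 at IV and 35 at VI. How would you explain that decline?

I'd explain it as the nuclear envelope expanding faster than new pores are inserted. The pores become more widely spaced as the oocyte grows, even while their total number climbs.

Let me try some rough numbers. Going from 50 to 35 per µm² is a 30% drop. Meanwhile, the nucleus grows severalfold in diameter between stages II and VI. If I take a threefold increase for illustration, that gives nine times the surface area, and nine times 0.7 means about six times as many pores. So there's no need to invoke pore loss. Assembly just has to lag a little behind membrane growth.

What I'd wonder about is whether the counting holds up when pores are so crowded. At 50 per µm², their centres are roughly 140 nm apart, compared with about 170 nm at 35. Wheat germ agglutinin mainly marks the glycosylated nucleoporins in the centre of each pore, giving a compact spot, and your 10–30 nm precision should separate those comfortably. If neighbours did occasionally merge, you'd lose the most counts at stage II, where they're closest. That would flatten the decline, so it can't be what creates it.

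I'd therefore take the trend as real, assuming it holds in each of the three females. Measure the nuclear diameters before you open them, and you can multiply density by surface area to estimate how many pores are added between stages.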